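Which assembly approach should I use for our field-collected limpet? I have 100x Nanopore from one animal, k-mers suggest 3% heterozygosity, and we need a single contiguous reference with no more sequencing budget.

Use a recent hifiasm in --ont mode, assuming your reads are R10.4.1. At 3% heterozygosity, it works better to assemble the two haplotypes separately and keep one than to force them together. Flye tends to give a fragmented, partly duplicated assembly at that divergence, whereas your 50x per haplotype is ample for separating them.

Start with super-accuracy basecalls in FASTQ format, since hifiasm needs the quality scores. Remove reads below Q10 and about 5 kb, raising the length cutoff to 10 kb if that leaves at least 60x. Run hifiasm --ont -t 32 -o limpet reads.fastq.gz, ideally on a node with around 256 GB of memory. Check that the homozygous coverage in the log matches your full depth, because the taller peak will be the heterozygous one, and set --hom-cov if it was misidentified.

Take the primary contigs (bp.p_ctg.gfa, converted to FASTA) as your candidate reference. Compare their total length with your k-mer estimate and run BUSCO with the metazoan and mollusc sets. I would hope for megabase contigs, over 90% metazoan completeness and under about 3% duplication, though the mollusc score may be lower. If the assembly is oversized and duplicated, run purge_dups with cutoffs checked against the depth histogram, and confirm that completeness holds. Screen with BlobToolKit or FCS-GX too, since field limpets bring algae and bacteria with them.

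If your reads are R9.4.1, use PECAT, which handles diploid genomes from noisier reads, or NextDenovo followed by purge_dups, and polish with the matching Medaka model. NextDenovo is also a useful second try if hifiasm disappoints. Flye with purge_dups is the fallback if your reads are only a few kilobases long.

If long reads still give a fragmented or duplicated assembly after purging, align them to all contigs, discard those assigned to haplotigs and reassemble with Flye, which then meets fewer allelic forks. Repeat until no haplotigs are flagged, resetting the depth cutoffs each time, and keep the round that best balances N50 and duplication. This is unproven in limpets, so check that it beats your purged draft without losing complete BUSCOs.

For more contiguity at no cost, RagTag can order your contigs against a chromosome-level assembly from a close relative, although those joins assume conserved structure. Keep the unscaffolded version, and freeze any remaining tissue at -80°C in case Hi-C becomes affordable.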